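This method is for making endothelial progenitors from human pluripotent stem cells using doxycycline-inducible SOX17 and FGF2. Keeping cells in TeSR and optimizing only the induction costs purity in the H9 embryonic line. After several passages in E8, about nine in ten H9 cells become CD31+CD34+, while TeSR-grown cells convert less efficiently.

The absence of albumin from E8 is one possible explanation. Alternatively, other differences between the media could alter the cells' starting state or how readily SOX17 switches on. Use E8 itself, which works whichever explanation is right.

Grow H9 cells in E8 for multiple passages before induction. Three is a reasonable starting point rather than a known minimum. One way to run the induction is as follows.

On day 0, at 10% confluence, switch to Advanced DMEM/F12 with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid. Add doxycycline at 1 μg/mL on days 0–3 and 5 μg/mL on days 3–5, changing the medium daily. If you adjust this schedule, keep at least 500 ng/mL for four to five days.

On day 2, dissociate with Accutase for 5 minutes at 37°C and replate on iMatrix-511 at 18,000 cells/cm² with 5 μM Y-27632. Add 25 ng/mL FGF2 from then until harvest. Higher doses add nothing, and substituting VEGF or EGF leaves fewer than one in ten cells CD31-positive. Cells adapted to E8 still need FGF2 for strong CD31 expression.

Measure CD31 and CD34 together by flow cytometry on days 5 and 8 to choose a harvest day. CD34 and VE-cadherin can appear without CD31, so those two alone can hide incomplete conversion. If purity is low despite E8, check SOX17 induction, replating and FGF2.

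The benefit of FGF2 extends to the 6-9-9 induced pluripotent line, but the advantage of E8 described here applies to SOX17/FGF2 programming of H9 cells. For another line, adopt E8 anyway if it costs only a few passages. If switching means rebuilding a cell bank or revalidating a process, first split one culture between E8 and your usual medium for about three passages. Induce both at matched density and compare CD31/CD34 on days 5 and 8 across three runs.

Keep your usual medium for a line that converts just as well in it at your harvest day. Otherwise, default to E8 before induction.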